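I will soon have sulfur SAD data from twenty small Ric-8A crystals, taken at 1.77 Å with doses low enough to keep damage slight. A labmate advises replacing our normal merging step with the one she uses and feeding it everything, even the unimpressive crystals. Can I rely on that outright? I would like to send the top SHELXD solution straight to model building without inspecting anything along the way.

If she means phenix.scale_and_merge, rely on it as your choice of program, but verify the solution. On weak Ric-8A data like yours, it delivers about nine-tenths of the sulfur sites where a largely default AIMLESS merge delivers next to none. You need not repeat the AIMLESS run. She is also right to keep crystals that show no anomalous correlation on their own.

However, Phenix cannot rescue every collection. Expect failure when its multiplicity and overall I/σ are both near 60–70, counting Friedel mates separately. Higher numbers are no guarantee, because crystal quality may matter just as much. SHELXD will also rank some solution first even when all of them are wrong.

Merge all twenty unmerged sets with phenix.scale_and_merge and read the half-set anomalous correlation. Search to the resolution at which d″/σ is about 1.3–1.4, using up to 10,000 trials, and look for a separate cluster with high CCall and CCweak. If the merge is weak, add long, low-dose helical sweeps from the best crystals. Otherwise, start building once density modification confirms the sites.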